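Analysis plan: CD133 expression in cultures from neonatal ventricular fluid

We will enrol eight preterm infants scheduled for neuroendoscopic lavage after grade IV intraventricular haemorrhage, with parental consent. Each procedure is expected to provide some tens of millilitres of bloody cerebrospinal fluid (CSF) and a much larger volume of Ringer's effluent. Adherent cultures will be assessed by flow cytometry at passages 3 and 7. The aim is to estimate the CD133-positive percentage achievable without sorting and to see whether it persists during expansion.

Source material. Each infant's primary culture will derive exclusively from CSF withdrawn before irrigation. The surgeon will be asked in advance to use a separate, labelled 50 mL syringe. This fluid yields about two thirds CD133-positive cells at passage 3, compared with about a quarter for effluent. Using the larger volume would therefore understate the achievable purity by more than half, and pooled material would probably understate it too.

Outcomes. We will calculate 100 × CD133-positive live single cells ÷ all live single cells, and report each donor's value with the median and range. Persistence will be expressed as the passage 7 value minus the passage 3 value within each donor, and we expect little change. CD45 should be absent, and most cells should express SOX2 and nestin.

Deviations. If the initial sample is lost or mixed with effluent, we will culture the available fluid and report it separately, labelled by source. The primary estimate will use only cultures grown from the unmixed pre-irrigation syringe.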